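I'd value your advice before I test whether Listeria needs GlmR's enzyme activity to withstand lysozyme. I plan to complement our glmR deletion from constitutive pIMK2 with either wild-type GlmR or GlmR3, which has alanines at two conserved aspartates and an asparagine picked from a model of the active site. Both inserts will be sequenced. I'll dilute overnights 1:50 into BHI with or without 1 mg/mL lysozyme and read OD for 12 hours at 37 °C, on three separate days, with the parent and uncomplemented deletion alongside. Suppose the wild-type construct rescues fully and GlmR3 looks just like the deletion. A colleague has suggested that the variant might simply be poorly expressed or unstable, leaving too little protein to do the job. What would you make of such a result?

A mistaken conclusion here would most easily arise between the verified gene and the working protein. Sequencing confirms the substitutions, and wild-type rescue validates the vector, but neither measures how much GlmR3 accumulates.

For the colleague's explanation to hold, however, GlmR3 would have to fall so low that it gives no rescue at all. Expression from pIMK2 is strong, and both constructs share their promoter and translation signals, so a modest reduction should still give at least partial protection. Alanines at polar residues lining a pocket usually preserve folding. Three changes chosen from a model carry some risk, but near-total loss of protein is less likely than loss of the targeted function. An immunoblot of soluble extracts would answer the objection directly.

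The substitutions could also disturb ligand binding or regulation, since Bacillus GlmR binds UDP-GlcNAc and stimulates GlmS. To explain a complete null, they would have to abolish such a role, and that role would have to account for the protection in Listeria. Growth curves cannot exclude this, so it limits how specifically the defect can be assigned to the chemical step.

The likeliest reading is that lysozyme resistance needs GlmR's intact predicted active site, which supports a requirement for its enzyme activity. The experiment is worth running as planned. Showing soluble GlmR3 at or above the parent's GlmR level, and loss of activity in the folded, purified variant, would strengthen that conclusion.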